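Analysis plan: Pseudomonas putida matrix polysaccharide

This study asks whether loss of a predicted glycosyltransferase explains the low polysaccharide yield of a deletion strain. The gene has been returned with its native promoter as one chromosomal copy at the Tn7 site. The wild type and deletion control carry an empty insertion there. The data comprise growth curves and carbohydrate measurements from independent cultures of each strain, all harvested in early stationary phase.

Rescue will be assessed by direct comparison of the three strains. Surplus glycosyltransferase can masquerade as failed complementation when the gene is strongly induced from a multicopy plasmid. Here, one chromosomal copy runs from its own promoter, so neither an inducer series nor a wild-type overexpression control is needed.

We will normalize carbohydrate to cell density and report 100 × (C − M)/(W − M) with a confidence interval, where C, M and W are the complemented, deletion and wild-type means. Values near 100% will support the assignment, and values near zero will be reported as failure to complement.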